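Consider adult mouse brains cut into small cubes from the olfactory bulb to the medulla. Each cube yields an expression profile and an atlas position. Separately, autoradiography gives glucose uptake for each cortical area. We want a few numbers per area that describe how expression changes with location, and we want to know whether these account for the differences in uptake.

Suppose genes vary roughly linearly along brain-wide axes. With centered expression X and centered positions Y, taken from (|x|, y, z), write

X = YB + E,

where B contains gene slopes and E is variation unrelated to position. Then

XᵀY = BᵀYᵀY + EᵀY.

The signal term grows with the spread of sampled positions. Keeping only cortex narrows that spread and discards the strongest expression contrasts, leaving the slopes harder to distinguish from noise. Centering each structure separately does similar damage.

The unit gene weighting that covaries most with position is the leading left singular vector of XᵀY. This is the first partial least squares direction, and deflation gives the later ones.

Therefore, correct animal effects across all cubes together, standardize Y, and fit to the entire brain, cross-validating the component count. Compute T = XR with the fitted rotation R. Only afterward, average cortical scores by area and regress uptake on them jointly.

Shared axes are an assumption, and mice may lack a clear third gradient. Check the benefit by bootstrapping R² differences against cortex-only and coordinates-only models.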